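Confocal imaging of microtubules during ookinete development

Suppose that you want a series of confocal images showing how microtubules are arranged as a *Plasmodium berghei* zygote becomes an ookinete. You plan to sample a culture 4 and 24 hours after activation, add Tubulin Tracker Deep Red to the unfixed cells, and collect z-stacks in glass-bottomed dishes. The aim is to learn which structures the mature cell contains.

The two samples need different preparation. Adding dye directly reveals a discrete spot at 4 hours, but the membrane of a mature ookinete restricts entry, so a cell with plenty of microtubules can look empty. Optical sectioning cannot reveal structures that the dye has not reached.

Work in PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Expose the ookinetes to 250 µg/mL lysophosphatidylcholine (LysoPC) for 2 minutes, wash, and stain at 1:2000 for 45 minutes at room temperature. Include Cy3-conjugated anti-P25, and choose cells in that channel so that dark ones are counted too. Only some will take up the tubulin dye, and treated cells should not be presumed alive or motile.

Laboratories differ in what they see, so prepare an untreated 24-hour dish for the first session, with the 4-hour cells as a positive control. Clear labeling in that untreated dish makes LysoPC unnecessary. Otherwise, build the series from directly stained zygotes and permeabilized ookinetes, and give the fraction labeled in the figure legend.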